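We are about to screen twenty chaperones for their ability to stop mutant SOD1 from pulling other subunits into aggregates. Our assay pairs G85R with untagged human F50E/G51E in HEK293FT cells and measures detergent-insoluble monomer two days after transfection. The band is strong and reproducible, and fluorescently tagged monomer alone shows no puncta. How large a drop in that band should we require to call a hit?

Establish what the band measures before setting a cutoff. Overexpressed alone for two days in your cell line, this untagged monomer rivals A4V in insolubility, despite its nearly normal fold in vitro and its puncta-free fusions. Your hits might merely keep the reporter soluble.

Run the exact assay without G85R, adding wild-type and A4V reference wells, and compute pellet/supernatant for each. Proceed only if the reporter sits near wild type. If it does not, try lower expression or other interface substitutions, rechecking solubility and any new variant's dimerization. Neither remedy is established.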